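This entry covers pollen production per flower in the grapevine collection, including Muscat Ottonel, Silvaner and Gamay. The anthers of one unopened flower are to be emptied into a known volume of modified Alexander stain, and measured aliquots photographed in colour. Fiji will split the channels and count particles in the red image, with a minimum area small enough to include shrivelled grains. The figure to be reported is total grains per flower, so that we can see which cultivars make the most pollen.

Use the ordinary red-channel count with one size window.

Grapevine pollen in this stain can have small fuchsin-stained blobs beside the viable grains, and they are common in Muscat Ottonel. They register in the green channel but not in the red. When viability is calculated as green count divided by red count, any counted blob raises the result, so the green channel needs its own minimum area. Here the reported figure comes entirely from red, and no blob correction is needed.

1. Record the suspension volume and mix immediately before taking each aliquot. Pollen settles, and an unmixed sample will misrepresent the flower.
2. Photograph the whole aliquot without overlap, keeping magnification and lighting constant. Each grain should be recorded once, and pixel areas must mean the same thing on every slide.
3. Split the channels and threshold the red image. This channel shows both viable and aborted grains, and both belong in a production figure.
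4. Fill holes and apply watershed separation, so that touching grains are counted individually.
5. Keep the minimum area below that of the smallest aborted grains. A working grapevine window is 60–800 pixels² with circularity 0.40–1.00, but derive the areas for your own optics. Raising the minimum to exclude blobs would gain nothing and could discard real pollen.
6. Look over the outlines on a few images, as for any automated count, to confirm that clumps are split and small grains are retained.
7. Calculate grains per flower as red count × suspension volume ÷ aliquot volume, using the same units for both volumes. Repeat for several flowers per vine, because flowers differ.

Process Muscat Ottonel exactly like the other cultivars, and report the totals as they stand.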